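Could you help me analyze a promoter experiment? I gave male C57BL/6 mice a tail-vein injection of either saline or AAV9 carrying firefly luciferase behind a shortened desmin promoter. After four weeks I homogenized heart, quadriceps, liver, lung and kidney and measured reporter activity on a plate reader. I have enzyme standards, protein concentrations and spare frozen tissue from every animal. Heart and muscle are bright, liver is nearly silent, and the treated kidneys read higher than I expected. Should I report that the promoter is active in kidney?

Yes, provided the ordinary comparison with your saline animals supports it. High kidney readings need special suspicion when the reporter is placental alkaline phosphatase, because mouse kidney can retain its own phosphatase activity despite heating and L-homoarginine. Your reporter is firefly luciferase. Kidney phosphatases do not make light from luciferin, so analyze kidney just as you do the other organs.

1. Confirm that each reading lies within the linear range of your standards and was taken at the same interval after substrate addition. Dilute and reread any sample above that range.

2. Subtract the buffer blank, convert light output to luciferase amount with the standard curve, and divide by the milligrams of protein in the well.

3. Average replicate wells to obtain one value per organ per mouse. The animal is your unit of replication.

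4. For each organ, calculate net expression as the treated mean minus the saline mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of mice. Multiply this by the appropriate Welch t value to get the half-width of a 95% confidence interval.

5. Plot all five organs. If the kidney interval lies above zero, report renal expression and give its size relative to heart and quadriceps. You have no reason to exclude it or hold it back pending a stain.

6. Use the frozen tissue to measure vector genomes by qPCR in liver and any other silent organ. Genomes without expression support promoter restriction. If genomes are absent, the promoter was not tested there.

7. State the conclusion for AAV9 given intravenously at your dose, since another capsid, route or dose could reveal a different pattern.

A clear kidney excess here is off-target expression and belongs in your assessment of the promoter.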